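Why might a manipulation pass its check and still achieve little? When psychologists play a mood clip before each round of choices, people report the intended mood every time. Its influence on what they choose nevertheless shrinks after the first round, for reasons not understood.

Similarly, a second session of staged social evaluation still raises heart rate, but can fail to raise rumination, possibly through lost novelty. Evidence that a treatment was delivered doesn't establish that it kept its original force.

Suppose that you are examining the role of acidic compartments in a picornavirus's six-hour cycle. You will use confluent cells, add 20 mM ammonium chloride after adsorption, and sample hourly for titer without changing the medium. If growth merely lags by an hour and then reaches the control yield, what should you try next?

One unbroken exposure is standing in for a test of every stage, and later responses can be weaker than first ones. The lag, like the mood rating, shows that the drug did something, possibly at entry. Final yield, like the later choices, may conceal substantial sensitivity.

Do not record acidification as dispensable. In at least one picornavirus, the same dose first added during exponential growth sharply lowers titer, RNA and capsids, although the reason is uncertain. Give each window its own first exposure:

1. Locate the exponential rise in untreated cultures.
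2. Start 20 mM drug in separate cultures after adsorption, before the rise, midway, at its end and on the plateau, at most an hour apart around the rise.
3. Match medium changes, harvest together, and compare titer and RNA with controls.
4. If a later start inhibits more, measure vesicle pH and repeat with bafilomycin before attributing the effect to acidification.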